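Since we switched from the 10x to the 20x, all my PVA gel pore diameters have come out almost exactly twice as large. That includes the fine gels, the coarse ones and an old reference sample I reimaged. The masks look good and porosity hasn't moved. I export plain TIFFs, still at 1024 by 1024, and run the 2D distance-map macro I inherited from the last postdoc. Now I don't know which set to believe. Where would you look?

Look at the pixel size in the macro. At the same zoom and 1024 by 1024, a 20x pixel covers half the distance, so each pore spans twice as many pixels. Plain TIFFs often lose their calibration, and if the macro still applies the 10x value, every diameter doubles while porosity stays put. The 10x set is therefore probably the right one.

Search the macro for "Set Scale", "setVoxelSize" or an unexplained multiplier, and compare that number with the pixel size in the original microscope files for each objective. If there is no conversion, both sets are in pixels and both need scaling. A stage micrometer image will settle it if the metadata are gone.

If the macro's value matches the 10x, just halve the 20x diameters, with no reimaging needed. For future runs, open the native files through Bio-Formats and have the macro read the scale with getPixelSize. ImageJ's standard distance map returns pixels, so multiply by that value once, and convert any blur or minimum size settings to microns too. Your reference sample should then agree across both objectives.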